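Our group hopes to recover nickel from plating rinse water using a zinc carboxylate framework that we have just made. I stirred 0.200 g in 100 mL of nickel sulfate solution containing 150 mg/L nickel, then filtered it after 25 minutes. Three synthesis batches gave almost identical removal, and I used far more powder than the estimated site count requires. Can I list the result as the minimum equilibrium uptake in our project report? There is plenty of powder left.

For now, call it uptake at 25 minutes. It is a minimum only if uptake never falls, and a framework that transforms in water may capture metal and then release part of it. Spare powder is no protection, because it can transform too. Matching batches show only that the reading is repeatable.

With copper on ZIF-8, the plateau can be roughly a fifth to a quarter below the half-hour uptake. The evidence is narrow and laboratories disagree, so test your own material instead of borrowing that correction.

1. Run a full time course, which is the most important step. Prepare triplicate bottles at your present dose for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and for 6 and 24 hours. Filter each promptly, and measure nickel and zinc.
2. Calculate q = (C₀ − Cₜ)V/m from the initial and current nickel concentrations, the volume and the initial powder mass. Your supply limit, C₀V/m, is 75 mg/g, but that is only a ceiling.
3. Plot dissolved nickel against time before fitting anything. A dip followed by a rise larger than the replicate scatter indicates release.
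4. Take equilibrium uptake from several successive late points that agree within error, extending the run if they still drift. List any peak separately as transient uptake.
5. If uptake falls, do not trust parameters from the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, where k is the rate constant and qₑ is equilibrium uptake. It describes only rising uptake, and a curved plot of t/q against t is a warning.
6. Compare diffraction patterns of fresh and exposed powder. Weigh and digest the recovered solid to balance both nickel and zinc. If the phase has changed, assign the plateau to the transformed material.

Compare your figure with published ones only at similar contact times and nickel-to-sorbent ratios.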